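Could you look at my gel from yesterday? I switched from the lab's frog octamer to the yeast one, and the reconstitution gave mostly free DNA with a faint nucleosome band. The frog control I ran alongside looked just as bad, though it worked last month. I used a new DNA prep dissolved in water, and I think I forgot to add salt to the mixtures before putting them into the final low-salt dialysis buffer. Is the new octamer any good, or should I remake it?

Don't remake the octamer yet. I can't see the gel here, but from your description the missing salt is very likely the problem. The frog control failed too, so this experiment says nothing against the yeast octamer.

Histones and DNA need to start in about 2 M salt and come down gradually, so that H3/H4 binds first and H2A/H2B follows. DNA in water dilutes the salt supplied by the octamer, and going straight into low-salt buffer favors aggregates, leaving free DNA and little nucleosome.

I'd repeat both octamers on a small scale:

- Mix 2 to 5 µg of DNA in a final 30 to 50 µL containing 2 M NaCl, 10 mM Tris pH 7.5, 1 mM EDTA and 1 mM DTT. Add the salt from a 5 M stock first and the octamer last.
- Try octamer to DNA molar ratios of 0.9, 1.1 and 1.3, and include the frog octamer with last month's DNA if any remains.
- Dialyze at 4°C from 2 M to 0.25 M over 16 to 36 hours, then into your final buffer. Without a pump, use steps of 1.2, 1, 0.8 and 0.6 M for about two hours each, then low salt overnight.
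- Run a cold 5% native gel with a lane of DNA alone. Skip any heat-shifting step at first, since yeast nucleosomes are less stable.

If both work, carry on. If frog works only with the old DNA, recheck the new prep's concentration on a gel and repurify it if needed. If frog fails with both DNAs, remake the buffers and check the dialysis setup.

Only if yeast alone fails should you suspect that octamer. Check for four intact, roughly equimolar histones on a 15 to 18% SDS gel, remeasure the concentration and try ratios up to 2. Refold it if histones are underrepresented or it no longer runs as an octamer by gel filtration in 2 M salt.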